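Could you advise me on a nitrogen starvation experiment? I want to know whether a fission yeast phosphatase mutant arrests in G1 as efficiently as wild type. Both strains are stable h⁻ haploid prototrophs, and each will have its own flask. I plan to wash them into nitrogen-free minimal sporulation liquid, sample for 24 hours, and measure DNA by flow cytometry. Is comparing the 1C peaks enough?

Yes, that comparison suits your question. Starvation profiles need extra care in diploids made by ade6 complementation, where some cells can mate or fail to express both mating types and so be misread in a meiosis assay. Your flasks each hold haploids of one stable mating type, with no partner and no meiosis to enter.

Grow independent cultures to the same density, wash them three times, and fix samples at matching times. Exclude clumps and locate 1C using starved wild type. Keep your strains, and read a reproducibly smaller 1C fraction as less efficient G1 arrest.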